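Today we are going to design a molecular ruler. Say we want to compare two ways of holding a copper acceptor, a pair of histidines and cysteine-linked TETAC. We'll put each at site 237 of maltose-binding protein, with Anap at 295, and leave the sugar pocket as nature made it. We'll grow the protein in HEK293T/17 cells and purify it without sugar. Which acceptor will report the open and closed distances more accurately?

You can't score either acceptor until you know which state you are looking at. You may be thinking that maltose binds with micromolar affinity, so a well-washed protein has to be open. But this labeled protein, made in these cells, can read closed and take no notice of maltose. It can do so with either acceptor, and after ion exchange too. Both of your rulers would then seem about eight ångströms short, through no fault of the copper.

Why? Probably something from the cell stays in the pocket, and how easily maltose leaves says nothing about another ligand. That explanation is still unproven, and you can proceed without settling it.

First, prepare each construct with no sugar and with saturating maltose. Record what fraction of the Anap signal survives when you add the acceptor.

Second, do likewise with protein that has no acceptor site. Divide the first fraction by this control fraction and subtract from one. That is your efficiency, E, and the distance is R₀ times the sixth root of (1/E − 1). Use each acceptor's own Förster distance for R₀.

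Third, and this is the step to remember, ask whether maltose moved the signal. You want more quenching, amounting to a shortening of eight ångströms or somewhat less. Ideally you also build the 322/309 pair, where quenching should fall as the sites separate by about four. If you see those movements, keep the natural pocket.

Fourth, if the protein sits at the closed distance either way, change tryptophan 340 to alanine. Purified W340A switches reproducibly, usually landing within about two ångströms of each crystal distance. Be generous with the sugar, because half-saturation now takes about 0.3 millimolar. One millimolar fills only 77 percent of the pockets, while ten fills about 97.

So, with the mutant, measure open at zero maltose and closed at ten millimolar, and judge your two acceptors on those readings.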